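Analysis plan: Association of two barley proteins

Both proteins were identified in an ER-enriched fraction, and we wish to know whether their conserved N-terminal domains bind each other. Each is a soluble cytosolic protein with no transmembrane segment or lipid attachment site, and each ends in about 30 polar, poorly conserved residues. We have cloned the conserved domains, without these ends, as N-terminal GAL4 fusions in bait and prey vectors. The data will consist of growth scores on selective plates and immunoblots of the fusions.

The usual first step is to test the isolated domains against each other, and we will do so. Trimming a C-terminus is a particular hazard when it contains a membrane anchor, which may mediate binding or position the partners. In that case, full-length fusions should be the primary constructs. These proteins have no anchor to lose, and our question concerns the domains themselves. We will score histidine and adenine selection in both orientations, calling an interaction when growth is reproducible and empty-vector controls are negative. Positives will be checked by co-immunoprecipitation.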